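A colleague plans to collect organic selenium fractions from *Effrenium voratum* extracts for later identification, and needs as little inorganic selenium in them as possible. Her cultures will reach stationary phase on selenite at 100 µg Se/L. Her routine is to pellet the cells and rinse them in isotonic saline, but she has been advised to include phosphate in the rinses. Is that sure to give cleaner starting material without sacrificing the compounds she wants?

Yes. For this alga under these conditions, phosphate washing lowers extract selenite and largely preserves organic selenium. Her usual saline leaves more selenite behind, which can carry into any fraction collected near that peak.

She should pellet the culture at 5,700 × g for 20 minutes at 4 °C, then wash it three times in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. The phosphate belongs in all three washes. Each ends with a 10-minute spin at 3,800 × g and 4 °C and removal of the supernatant.

Any remaining selenite peak should be checked by standard addition and described as putative, wash-resistant selenite. The portion removed is likely to have been outside the cells, but that has not been proved, so any later claim about internal selenite or percentage organic selenium would need plain-wash values alongside. For preparing her fractions, she should go ahead with the three phosphate washes.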